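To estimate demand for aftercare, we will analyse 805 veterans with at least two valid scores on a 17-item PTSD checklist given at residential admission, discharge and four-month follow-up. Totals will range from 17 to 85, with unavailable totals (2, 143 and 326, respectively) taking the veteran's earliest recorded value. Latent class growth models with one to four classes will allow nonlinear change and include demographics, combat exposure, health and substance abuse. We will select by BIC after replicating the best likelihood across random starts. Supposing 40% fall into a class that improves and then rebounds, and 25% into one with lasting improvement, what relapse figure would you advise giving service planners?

A relapse figure could be wrong despite a replicated likelihood and a clear BIC minimum, because both checks treat the filled-in scores as observations. The step they cannot see is the substitution of each veteran's earliest value.

Since everyone has at least two valid scores, all 326 veterans missing follow-up have admission and discharge totals. Their follow-up becomes their admission score, so anyone who improved appears to relapse completely. A veteran scoring 68 and then 50 is entered as 68, 50, 68, whatever happened afterwards. This affects 40.5% of the sample, enough to create most of the rebound class if improvement during treatment was common. The 143 missing discharge scores also become artificial failures to improve during the stay. Only 334 trajectories are fully observed.

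Planners should receive no relapse figure from this model, neither 40% of veterans nor 62% of improvers. Rebound is probably substantially inflated and lasting improvement understated. The model should be refitted with missing totals left missing, using full-information maximum likelihood, and checked against observed rebound among the 336 veterans with discharge and follow-up scores. Planners can then receive that estimate, with a range allowing for better or worse outcomes among nonresponders.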